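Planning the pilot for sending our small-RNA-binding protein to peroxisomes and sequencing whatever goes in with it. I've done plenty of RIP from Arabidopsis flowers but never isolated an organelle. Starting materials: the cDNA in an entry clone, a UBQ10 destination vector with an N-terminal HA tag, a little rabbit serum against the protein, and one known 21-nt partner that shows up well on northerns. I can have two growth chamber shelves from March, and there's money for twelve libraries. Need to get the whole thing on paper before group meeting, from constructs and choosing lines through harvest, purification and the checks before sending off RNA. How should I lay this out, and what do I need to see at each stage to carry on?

Build the pilot around one comparison: is your 21-nt partner protected from RNase in peroxisomes only when the protein is targeted there? Get that on a northern before buying libraries. Judge import by the RNA, because an HA-tagged carrier can deliver it well and be abundant in total extract, yet barely show in peroxisomes, even with your serum.

Start cloning now. Add a C-terminal PTS1 and stop codon by PCR, and make a matched untargeted version. The tag may promote degradation or export, though that is unproven, so add an untagged targeted version. A targeted RNA-binding mutant is also valuable. If this is an Argonaute, its C terminus matters for function, so consider an N-terminal PTS2. Test in protoplasts or Nicotiana first, continuing only if HA immunoprecipitation recovers the partner and a fluorescent version colocalises with a peroxisomal marker.

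Screen about twenty T1 plants per construct and keep two healthy, single-locus lines with comparable full-length protein in total extract. Allow four to five months from dipping to T2 rosettes, which will do for a pilot. Save the serum for the untagged lines and to compare expression with the endogenous protein.

Meanwhile, practise on wild type. Use four-week-old rosettes, first confirming that the partner is present in leaves. Take 20 to 40 g, never frozen, after overnight darkness, keep everything cold, and follow a published Arabidopsis Percoll and sucrose gradient protocol. Stagger sowings, with one batch per prep. Move on when catalase is enriched and chloroplast, mitochondrial and cytosolic markers are depleted.

Next, purify targeted and untargeted lines in parallel, checking for similar catalase recovery and partner in both inputs. Load more peroxisomal protein for HA than for catalase. Split each fraction into untreated, RNase, and RNase plus Triton. Bound small RNA can resist RNase, so include proteinase K in both digestions. Spike in a synthetic RNA to confirm digestion, and stop in TRIzol. You want the partner protected in the targeted line, lost with detergent, and near background in the untargeted control. If so, carry on even without an HA band. If northerns are too faint, use stem-loop RT-qPCR. If neither RNA nor protein arrives, suspect a buried PTS1.

I'd spend the twelve libraries on targeted and untargeted lines, each with total input and treated peroxisomes, in triplicate. Add spike-ins at extraction and use a low-input kit. If purity is limiting, try your RIP protocol on the washed, lysed fraction, though scarce carrier and released RNA may make recovery poor.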